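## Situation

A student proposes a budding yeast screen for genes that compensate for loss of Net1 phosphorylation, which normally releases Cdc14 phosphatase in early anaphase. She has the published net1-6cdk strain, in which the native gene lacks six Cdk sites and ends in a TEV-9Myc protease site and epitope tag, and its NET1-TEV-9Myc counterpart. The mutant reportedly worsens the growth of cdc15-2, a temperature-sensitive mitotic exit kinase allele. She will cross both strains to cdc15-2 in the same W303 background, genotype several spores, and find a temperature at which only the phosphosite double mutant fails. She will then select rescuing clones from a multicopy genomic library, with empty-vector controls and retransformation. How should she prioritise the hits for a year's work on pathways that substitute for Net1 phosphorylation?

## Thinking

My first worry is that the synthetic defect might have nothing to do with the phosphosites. A stray unlinked mutation should segregate among her spores, but the tag never will, because it is part of the same gene. What does carrying it in both strains establish? There are four possible proteins, normal or mutant and tagged or untagged, and she compares only the tagged pair. That shows that the sites matter when Net1 has a large extension on its end. Her year depends on their mattering in the same way without it.

Two changes that are each tolerated can be harmful together, which is the very principle behind her cross. It applies just as well to two changes within Net1, where they could jointly alter folding or the grip on Cdc14. The tagged control would then look healthy, and her library would return reproducible suppressors of a peculiar fusion protein. This is a risk rather than a demonstrated fault, but no ranking of hits within that strain could remove it.

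Her first job is therefore to rebuild net1-6cdk at its own locus with the natural stop codon, confirming all six substitutions by sequencing. She should then compare it with untagged NET1 in cdc15-2 across a temperature range wide enough to reveal better growth as well as worse. If the enhancement survives, the selection belongs in the new strain. If it disappears or reverses, she should drop this selection.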